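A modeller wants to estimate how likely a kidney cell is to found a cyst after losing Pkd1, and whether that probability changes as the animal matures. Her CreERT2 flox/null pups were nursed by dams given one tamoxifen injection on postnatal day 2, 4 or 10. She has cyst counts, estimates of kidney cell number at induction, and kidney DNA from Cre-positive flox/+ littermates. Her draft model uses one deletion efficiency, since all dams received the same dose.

Let N be the cell number and f(t) the fraction losing their floxed allele after induction on day t. If each mutant cell founds a cyst with probability p(t), the expected count is C = N × f(t) × p(t). Hence p(t) = C/[N × f(t)].

Overstating f tenfold therefore understates p tenfold. A shared efficiency risks exactly this, because measured deletion can shrink from tens of percent to about 1% after the first week. Those late levels are poorly established, so she must measure f for each day, across several litters.

In flox/+ DNA, deletion removes one of two inside copies, making the normalized inside/outside ratio 1 − f/2. At 1%, this is 0.995, indistinguishable from no deletion. Retained excision circles push it even closer to 1.

Each deletion also creates one chromosomal junction, so f = (junction/reference)/S, where S is that ratio in germline deleted/+ DNA. Counting n positive droplets gives relative error 1/√n, so she should merge wells until n reaches 100. The resulting p assumes that whole-kidney deletion represents the cyst-forming cells.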